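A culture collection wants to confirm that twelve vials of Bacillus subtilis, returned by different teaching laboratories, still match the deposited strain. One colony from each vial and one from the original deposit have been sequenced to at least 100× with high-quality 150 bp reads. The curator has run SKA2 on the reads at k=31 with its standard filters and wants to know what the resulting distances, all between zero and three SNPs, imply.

Start with how a SNP gets observed. A read of length L contains L−k+1 k-mers, so depth D gives a mean count of c = D × q × (L−k+1)/L, where q is the fraction passing the quality filter.

Treat each count X as Poisson with mean c. With minimum count m, a site survives in two independently sequenced isolates with probability P(X ≥ m)².

Shallow sequencing makes this probability fall. If c is 7, the default m of 5 keeps about 68% of sites, whereas 3 keeps 94%. This is why, below about 30×, one chooses m from the `ska cov` histogram and rebuilds.

Here D is at least 100. Even a pessimistic q of 0.5 gives c = 100 × 0.5 × 120/150 = 40, and the chance of a count below 5 is negligible. The default removes errors while costing essentially no real sites.

The curator should therefore keep the existing run. Apart from the usual blind spots at repeats and closely spaced variants, the sampled colonies are within three SNPs of the deposit.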